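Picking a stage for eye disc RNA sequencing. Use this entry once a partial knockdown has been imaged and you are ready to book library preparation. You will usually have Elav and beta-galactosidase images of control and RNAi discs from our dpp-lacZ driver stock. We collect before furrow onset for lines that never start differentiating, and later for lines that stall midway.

1. Raise control and RNAi siblings with and without dpp-lacZ at one temperature. A reporter harmless to controls can make a stalling furrow look like one that never started. How often is unknown.
2. Compare furrow frequency and the Elav-positive share of the eye field. A changed RNAi effect marks the reporter chromosome as a modifier.
3. Pick the stage from reporter-free discs, because posterior medial photoreceptors there establish that initiation occurred.
4. Sequence reporter-free tissue unless both knockdowns match and have room to worsen. Otherwise you may profile the interaction.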